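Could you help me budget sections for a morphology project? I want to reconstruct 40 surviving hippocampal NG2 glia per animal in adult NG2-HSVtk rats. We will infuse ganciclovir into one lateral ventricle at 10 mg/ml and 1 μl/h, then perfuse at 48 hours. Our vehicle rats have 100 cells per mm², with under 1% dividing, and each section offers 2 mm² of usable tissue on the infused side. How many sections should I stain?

Change the sampling time before you budget, because at 48 hours there will probably be almost nothing to reconstruct. Ganciclovir mainly kills dividing cells, so your resting rate seems to promise plenty of survivors. However, NG2 glia divide to replace dead neighbors, apparently fast enough to expose virtually all of them to a continuous infusion within two days.

1. Confirm the dose. Your settings give 10 mg/ml × 1 μl/h × 24 = 240 μg daily. At this high dose, expect roughly 85% loss in one day and over 99% in two.

2. Calculate cells per section as control density × surviving fraction × area. At 48 hours, that is below 100 × 0.01 × 2 = 2 cells, so you would need more than 20 sections, possibly far more. Assuming a moderate 70% loss would have led you to stain just one.

3. Move collection to within the first day. At 24 hours, expect around 30 cells per section. Two sections would suffice on paper, but stain several more, since this stage is highly variable and some cells will be cut through. You could also pilot a lower dose with early sampling. A week at 0.5 mg/ml would still leave almost none.

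4. Select cells positive for both NG2 and Olig2, because pericytes and debris also stain for NG2. Keep hemispheres separate, as the infused side loses more. Check for an increase in Olig2-positive, NG2-negative cells, which would suggest marker loss.

5. Give BrdU during infusion to test recruitment into division. Assess specificity with drug-treated wild types, pericyte coverage and blood-brain barrier leakage.

6. Interpret cell shapes cautiously, since inflammation can begin within a day and major neuronal loss within two.

These expectations rest on one transgenic line, and other labs' results are mixed. Count survivors in a small pilot before fixing your section budget.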